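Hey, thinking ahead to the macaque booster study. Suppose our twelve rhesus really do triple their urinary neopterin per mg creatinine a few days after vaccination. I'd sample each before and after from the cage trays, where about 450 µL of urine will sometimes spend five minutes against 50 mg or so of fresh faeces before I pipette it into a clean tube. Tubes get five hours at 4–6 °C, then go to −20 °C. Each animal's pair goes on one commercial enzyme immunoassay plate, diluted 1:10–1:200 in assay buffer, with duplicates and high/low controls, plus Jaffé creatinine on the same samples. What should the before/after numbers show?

You should see roughly a threefold rise in neopterin per mg creatinine. Individual ratios will scatter, but with twelve animals serving as their own controls, it should be clear in a paired comparison of log values.

The faecal contact is the part I'd think about, since faeces contain both neopterin and bacteria. To hide a tripling, though, it would have to add neopterin on the scale of what's already there, or destroy much of the neopterin or creatinine. Urine is the main excretion route for both, you have about nine times as much urine as faeces by mass, and five minutes allows little extraction or bacterial metabolism. Any liquid soaked up takes both analytes with it, leaving the ratio alone. The contact is also occasional and can happen at either time point, so I'd expect a little extra scatter at most.

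Both analytes will tolerate five hours refrigerated followed by freezing. Creatinine corrects for how dilute the urine is, and keeping each pair on one plate removes between-plate variation from the fold change.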